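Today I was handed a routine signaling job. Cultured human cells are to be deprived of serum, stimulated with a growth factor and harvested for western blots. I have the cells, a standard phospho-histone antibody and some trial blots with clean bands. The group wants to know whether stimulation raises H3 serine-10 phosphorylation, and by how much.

Above all, I must blot for H3K9me2S10ph alongside ordinary H3S10ph. When starved fibroblasts receive EGF, the measurable gain is on tails that also carry dimethyl-lysine 9. Many standard antibodies are blind to those tails, so clean, flat bands could conceal the entire response.

Could I watch H3K9me2 fall instead? No, that pool is hundreds of times larger and would barely move.

I'll need a peptide dot blot showing that the combined-epitope antibody recognizes the double modification and ignores unmodified and singly modified tails. Then I'll starve for a day, confirm comparable cell cycle profiles, and collect a time course spanning 30 minutes. After blocking with BSA and establishing linear ranges, I'll divide each band by its loading control and scale to the vehicle mean. Each mark gets its own graph.

The direct evidence is narrow and other groups' findings are mixed, so I'll inspect both graphs before calling anything unchanged. If the dual mark rises, I'll check whether MSK2 knockdown prevents it while MSK1 knockdown leaves it intact.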